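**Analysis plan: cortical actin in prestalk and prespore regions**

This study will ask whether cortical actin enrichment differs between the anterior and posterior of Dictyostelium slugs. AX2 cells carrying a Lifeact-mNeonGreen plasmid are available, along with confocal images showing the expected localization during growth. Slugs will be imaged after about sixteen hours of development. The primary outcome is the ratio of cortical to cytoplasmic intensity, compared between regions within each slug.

Standard practice would accept the growth-stage images as validation, but they cannot show whether the reporter survives development. With mNeonGreen at the end of the fusion, much of the fluorescence may be gone in slugs, leaving noisy ratios from a selected minority of cells.

We will therefore build mNeonGreen-linker-Lifeact as the primary reporter, so that the fluorophore's C-terminus is joined to its partner. Because laboratories disagree about this effect, we will test it against the original orientation and an Achilles fusion, holding vector, promoter and acquisition constant. Achilles has not been validated with Lifeact, so its localization will also be examined.

For each construct, we will measure growing cells and both regions of approximately ten slugs containing only transformants. After background subtraction, we will calculate:

Retention = median slug intensity / median growing-cell intensity.

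A reporter will be rejected if retention falls far below the Achilles value, labeling is confined to rare cells, aggregates appear, or localization disagrees with phalloidin. Cortical ratios will then be measured with an accepted reporter and compared as pairs within slugs.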